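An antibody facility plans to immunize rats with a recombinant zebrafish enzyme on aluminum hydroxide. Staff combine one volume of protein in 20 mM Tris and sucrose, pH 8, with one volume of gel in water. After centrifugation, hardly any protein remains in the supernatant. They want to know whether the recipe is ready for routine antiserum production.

The assay reports bound fraction = 1 − free protein/total protein. Any two suspensions leaving equally little protein free therefore score alike, whatever the state of their particles.

The rat, however, receives those particles. They are charged, and dissolved ions screen their repulsion. Screening depends on ionic strength, I = ½Σcz², summed over ion concentrations c and charges z.

Here, mixing halves Tris to 10 mM. About half is protonated, with matching chloride, so I ≈ ½(5 + 5) = 5 mM. Uncharged sucrose adds zero. Including 140 mM NaCl raises I to about 145 mM, potentially without changing the bound fraction.

It follows that equal binding need not mean equivalent formulations. Limited mouse evidence favors the salted version, although aggregation remains an unproven explanation.

The facility should thus aim for 140 mM final NaCl, which requires 280 mM in the protein solution or 140 mM in both stocks. After rechecking solubility, adsorption and epitopes, staff should compare both recipes at constant aluminum, using three antigen doses covering a hundredfold range, and adopt whichever raises better antibody responses.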